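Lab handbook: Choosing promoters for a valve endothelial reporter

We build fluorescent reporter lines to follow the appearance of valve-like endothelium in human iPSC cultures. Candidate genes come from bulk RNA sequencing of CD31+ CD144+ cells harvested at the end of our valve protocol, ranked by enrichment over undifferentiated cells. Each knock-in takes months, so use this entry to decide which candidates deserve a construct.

1. Rebuild the ranking from subdivided cells. The CD31+ CD144+ pool includes vascular endothelium, so a top candidate could report the wrong lineage.
2. Stain a fresh harvest for viability, CD144, LEPR and CLDN5. LEPR is enriched in endocardium, valves included, whereas CLDN5 marks vessels. Never select on NPR3, which would discard the valve cells you hope to follow.
3. Use antibodies to extracellular epitopes, and confirm CLDN5 staining on live vascular cells. An antibody to the cytoplasmic tail makes everything look negative.
4. From live CD144+ singlets, collect LEPR+ CLDN5− cells and, separately, CLDN5+ cells. Use fluorescence-minus-one controls to distinguish signal from background.
5. Verify by qPCR, because this sort has had little testing across lines. Expect CDH5 in both tubes, more ADGRG6 and ART4 in the first, and more PDGFB and A2M in the second.
6. Sequence both fractions and favor genes enriched in the first, since this contrast removes shared endothelial genes.
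7. Check finalists against primary valve cells before cloning, because the gate also admits chamber endocardium.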